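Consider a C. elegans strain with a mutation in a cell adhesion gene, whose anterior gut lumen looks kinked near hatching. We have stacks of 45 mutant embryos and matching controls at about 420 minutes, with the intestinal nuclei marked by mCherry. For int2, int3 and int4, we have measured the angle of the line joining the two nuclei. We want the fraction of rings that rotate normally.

The usual approach takes a vertical pair of nuclei as proof of rotation, but it assumes that nuclei keep fixed places within their cells. They need not, and the method follows from that.

View a ring from the anterior and measure angles clockwise from the dorsal midline. Its two cell boundaries start near 0° and 180°. Turning through an angle R carries them to R and 180° + R. A nucleus, however, moves through R + S, where S is its own shift within the cell. A nuclear displacement of 90° therefore fits both a quarter turn and no turn at all. This is how almost complete failure can look minor. The size of the error in our mutant is unknown. Boundary positions do not contain S, so we measure those.

1. To see boundaries and landmarks, combine an intestinal membrane reporter with a general membrane reporter of another colour.
2. Rotation starts near 340 minutes and is slow, so score at about 395–440 minutes, before movement interferes. Confirm this window in wild type.
3. Reslice each ring transversely, counting between the four-cell int1 and the germ-cell-associated int5. Set 0° at the hypodermis between the dorsal muscles and 180° at the ventral neurons.
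4. The geometry assumes two cells, so record a three- or four-cell second ring separately as failed intercalation.
5. Since R moves both boundaries, require both to shift the same way, leaving cells centred dorsally and ventrally. One shifted edge is insufficient. Boundaries near 0° and 180° mean no rotation.
6. Turns of +90° and −90° give the same outline, so track the cells from before rotation, about every eight minutes. Normally the right cell passes dorsally, which is clockwise.
7. For each ring, divide clockwise rotations by rings scored, and report reversals separately. Compare with stage-matched wild type, expecting some incomplete turns, and confirm that unc-6 or unc-40 controls nearly always fail at int3 and int4.

These criteria do not extend to the posterior rings.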